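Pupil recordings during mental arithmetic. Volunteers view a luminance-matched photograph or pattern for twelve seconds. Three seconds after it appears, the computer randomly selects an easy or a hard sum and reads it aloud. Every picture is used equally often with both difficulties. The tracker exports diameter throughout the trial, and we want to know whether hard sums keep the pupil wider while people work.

1. Drop the opening seconds as usual. This would lose information if we were comparing picture categories, whose responses can separate about 350-500 ms after onset. Here, difficulty is chosen at three seconds, so earlier samples cannot contain its effect.
2. Subtract the mean diameter just before the sum, to remove differences in starting size.
3. Average over a fixed late window, such as five to twelve seconds, because the question concerns sustained effort.
4. Compare hard and easy sums within volunteers, so that each person serves as their own control.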